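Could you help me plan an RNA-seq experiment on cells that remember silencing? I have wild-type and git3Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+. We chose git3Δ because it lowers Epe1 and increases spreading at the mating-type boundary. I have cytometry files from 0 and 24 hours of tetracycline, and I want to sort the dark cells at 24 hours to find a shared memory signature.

Late dark fractions arise from initial silencing, its maintenance and cell division together. Unlike epe1Δ, git3Δ weakens this reporter's silencing before tetracycline, despite increasing boundary spreading. Evidence is limited, so check your own files before sorting.

Overlay the complete 0-hour histograms. If git3Δ is shifted brighter, report an initial silencing defect and do not sequence its late dark cells as a memory population. Dividing by the starting fraction cannot equalize chromatin. If a distinct off population exists, sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline, limiting conclusions to that subset.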